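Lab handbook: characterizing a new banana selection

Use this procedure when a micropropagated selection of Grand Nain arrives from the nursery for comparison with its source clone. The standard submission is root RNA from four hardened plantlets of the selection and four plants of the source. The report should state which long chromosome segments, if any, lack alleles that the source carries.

1. List the sites heterozygous in all four source plants. Require depth above 10 and more than five reads per called allele, so that weak calls stay out.
2. Score every plantlet against this list individually, and never intersect the results. This step matters most. Plantlets of one line can carry different large losses, and a single noncarrier would strike out an event present in about 90% of the line.
3. Plot newly homozygous sites by position. Retain clusters across adjacent genes, even in one plantlet, since large events affect neighbors together. Drop lone, thinly covered sites whose neighbors look parental.
4. Score each source plant against the other three to learn the background that a cluster must exceed.
5. Confirm clusters in genomic DNA, because silencing also removes alleles from RNA. For prevalence, use roots of about 50 plantlets, a working recommendation that has not been benchmarked.
6. Genotype three leaves, one stem, one rhizome and three roots from each of three plants, with matching source controls. Roots can lose an allele that leaves and stems partly keep.
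7. Report each segment with its frequency and affected organs.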